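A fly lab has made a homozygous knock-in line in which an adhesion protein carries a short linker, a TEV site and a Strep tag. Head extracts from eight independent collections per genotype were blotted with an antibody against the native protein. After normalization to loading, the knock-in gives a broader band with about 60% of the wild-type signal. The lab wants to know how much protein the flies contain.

Reporting a 40% loss would confuse signal with abundance. Normalized signal is S = d × A, where A is abundance and d is detection efficiency. The ratio of genotype means is therefore

R = (d_tagged / d_wild) × (A_tagged / A_wild).

Even a small tag can smear a band and lower d. Replication only measures this product more precisely. Removing the tag should bring the first factor to one while leaving the second unchanged.

Accordingly, extract without SDS, heat or cysteine-alkylating inhibitors, which inactivate TEV. Divide every extract of both genotypes into protease and mock aliquots. Start with 1:50 TEV to protein by mass, at pH 8 with 1 mM DTT, for one hour at 30°C. Extend digestion until one tag-free band runs near wild type. Denature, blot all four conditions together, and quantify entire band regions.

Calculate both ratios with confidence intervals across collections. Provided TEV leaves wild-type signal unchanged, the cleaved R estimates abundance: recovery to about one indicates an artifact, while a persistent deficit suggests real loss. Evidence for this effect is limited, so confirm by immunostaining the native protein.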